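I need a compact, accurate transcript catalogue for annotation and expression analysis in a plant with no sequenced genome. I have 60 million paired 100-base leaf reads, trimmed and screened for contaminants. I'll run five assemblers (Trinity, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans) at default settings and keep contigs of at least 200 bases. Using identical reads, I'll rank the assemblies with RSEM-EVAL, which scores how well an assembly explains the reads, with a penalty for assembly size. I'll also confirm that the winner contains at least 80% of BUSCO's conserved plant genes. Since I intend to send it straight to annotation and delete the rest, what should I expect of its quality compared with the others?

RSEM-EVAL's score mainly reflects how probable the reads are given an assembly, less a charge for the sequence that assembly contains. For the top score to identify a compact, accurate catalogue, that charge must be large enough to outweigh the benefit of keeping redundant or faulty contigs.

Each additional base costs roughly the natural logarithm of four, or 1.4 units. A read pair contains 200 bases, so explaining a pair previously treated as noise gains something like 250 units after allowing for its placement. An extra 50 million assembled bases therefore costs about 70 million units, which is repaid by explaining around 300,000 more pairs. That is at most about one percent of this library. Exact duplicates would gain nothing and be penalised, but a much larger assembly full of near-duplicates, partly spliced transcripts and doubtful isoforms could win by accommodating slightly more reads. These five assemblers could easily differ by that much.

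Would BUSCO catch this? A conserved gene counts as present whether it appears once or ten times, and erroneous extra contigs do not reduce completeness. A bloated assembly could comfortably pass 80%. The 200-base cutoff removes only the shortest debris. The remaining redundancy would inflate annotation counts and split reads among similar contigs, making transcript expression estimates less stable.

Contamination concerns me less because the reads have been screened. Sampling only leaves will omit some genes, but that limits all five assemblies and should not distort their ranking.

I expect the winner to explain the reads best, with a substantial risk that it is among the largest and most redundant assemblies and has a lower proportion of correct transcripts than a runner-up. I am fairly confident of that risk, though other labs' findings on such a bias are mixed, and I cannot say which assembler would benefit. Keep all five until you have compared them on redundancy and on full-length, non-chimeric matches to related plants' proteins, and let that comparison decide which gets annotated.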